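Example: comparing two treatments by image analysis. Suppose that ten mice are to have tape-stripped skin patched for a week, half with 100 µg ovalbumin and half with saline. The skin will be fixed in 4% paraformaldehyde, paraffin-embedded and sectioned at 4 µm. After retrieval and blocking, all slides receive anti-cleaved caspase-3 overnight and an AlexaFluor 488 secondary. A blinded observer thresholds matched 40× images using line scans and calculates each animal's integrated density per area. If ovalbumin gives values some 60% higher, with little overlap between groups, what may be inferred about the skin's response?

Your camera records any green emission, including that from keratin, collagen, fixation products and non-specifically bound antibody. Without any cleaved caspase-3, you would still see fluorescent hair shafts, stratum corneum and dermal fibres. However, both groups are stripped, patched and stained alike, and thresholding removes much of the diffuse signal. Shared background that remains would tend to shrink a percentage difference.

A false increase needs background that ovalbumin itself raises. Eosinophils are the best candidate, since their granules autofluoresce and can bind conjugates. They would have to add signal equal to 60% of the saline total, consistently across animals. That is possible, but less likely after a single week than after the repeated exposures normally used to produce marked eosinophilic dermatitis. An adjacent ovalbumin section without primary antibody would reveal them as granular dermal cells that remain bright.

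You can reasonably infer that ovalbumin increases cleaved caspase-3 staining beyond that caused by stripping and patching alone, consistent with more apoptosis in the exposed skin. Integrated density combines stained area and brightness, so this does not mean 60% more cells are dying. Nor does it identify those cells as keratinocytes or infiltrating leukocytes, which would require localisation or co-staining.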